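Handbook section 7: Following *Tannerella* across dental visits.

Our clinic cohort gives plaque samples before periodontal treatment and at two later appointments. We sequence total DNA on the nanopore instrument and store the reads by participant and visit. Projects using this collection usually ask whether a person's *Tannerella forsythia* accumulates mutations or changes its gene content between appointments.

Identify species from de novo assemblies before choosing any reference. *Candidatus* Tannerella abscondita maps to *T. forsythia* but lacks prtH and forsylisin. In ancient calculus, where it is common, it mimics a less virulent ancestor. It survives today, so turnover between visits could likewise resemble evolution.

1. Assemble and bin each sample separately, because pooling blurs visits. Require at least 50% completeness and under 10% contamination.
2. Include ancient and modern genomes from throughout the genus, because named species omit cryptic relatives.
3. Cluster at 95% average nucleotide identity and confirm with species-derived and universal marker trees, because coverage cannot establish identity.
4. Map competitively to representatives of all clusters, so that reads can find their own species. Flag mixtures and treat unassembled samples as provisional.
5. Compare SNPs and uniformly annotated genes within species, so that replacement is not scored as mutation.
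6. Display genome quality beside the tree, since poor bins can group together.
7. Check missing genes against raw reads, since assemblies can drop them. Absence alone establishes neither species nor harmlessness.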